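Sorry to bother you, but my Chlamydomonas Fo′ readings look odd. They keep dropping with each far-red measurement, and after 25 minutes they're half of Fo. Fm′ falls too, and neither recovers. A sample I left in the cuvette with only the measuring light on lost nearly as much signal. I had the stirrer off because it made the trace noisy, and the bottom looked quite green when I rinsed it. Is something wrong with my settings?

Your settings are probably fine, and the cells are almost certainly settling out of the measuring beam. That explains the green bottom, Fo′ and Fm′ falling together, and the similar loss with only the measuring light on. To confirm it, let a sample decline, then gently resuspend it with a pipette. The signal should jump back close to its starting value.

For the next run, I'd do the following:

- Stir between readings. Switch the stirrer off about ten seconds before each saturating pulse and restart it after the Fo′ measurement, keeping the timing the same throughout. This also helps prevent the culture going anaerobic in the dark, which drives Chlamydomonas into state 2 and lowers Fm′.
- If you prefer continuous stirring, use the smallest bar at the lowest speed that keeps the cells suspended. Noise usually comes from the bar, bubbles or a vortex entering the light path, so use enough sample to keep the surface well above the beam.
- If the stirrer is still troublesome, mix gently by pipette every two minutes or so, at a fixed interval before each reading.
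- Start with a fresh aliquot of mid-log culture at roughly 5 to 10 µg chlorophyll per mL, and keep it shaking during dark adaptation. Have a quick look under the microscope too, because clumped cells and strains without working flagella sink much faster.

Before using real samples, repeat your measuring-light control with mixing. Fo should hold within a few percent over 25 minutes. If it still falls, look for a green film on the cuvette walls, since the cells can stick to glass, and clean it between samples. Once that control is flat, any remaining changes in the full protocol are likely to be physiological.

I'd repeat the affected runs rather than correct them. Losing cells from the beam looks like quenching, so NPQ and qN will be inflated, and settling varies too much between samples to subtract reliably.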